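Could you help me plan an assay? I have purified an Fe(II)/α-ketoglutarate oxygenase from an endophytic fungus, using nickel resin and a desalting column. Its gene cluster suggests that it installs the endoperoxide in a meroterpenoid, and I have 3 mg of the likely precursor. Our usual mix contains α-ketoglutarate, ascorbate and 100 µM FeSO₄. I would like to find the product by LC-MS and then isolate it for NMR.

Leave the FeSO₄ out of your main reaction and rely on the iron that copurified with the enzyme. Free Fe(II), kept reduced by ascorbate, can cleave an endoperoxide and rearrange it to an isomer of identical mass, so you could solve the wrong structure. Run your usual mix only in parallel, quench both without acid and compare retention times. If iron replaces one peak with another of equal mass, scale up the unsupplemented reaction. If that reaction is inactive, titrate in iron up to about one equivalent per enzyme.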